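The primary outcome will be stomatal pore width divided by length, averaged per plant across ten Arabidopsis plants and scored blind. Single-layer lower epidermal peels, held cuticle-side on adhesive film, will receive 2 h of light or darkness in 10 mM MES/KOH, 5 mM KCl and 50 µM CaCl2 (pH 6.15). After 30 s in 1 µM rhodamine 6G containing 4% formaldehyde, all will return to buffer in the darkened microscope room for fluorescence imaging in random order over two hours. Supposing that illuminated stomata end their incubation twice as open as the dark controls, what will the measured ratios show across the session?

The readout is the geometry of a dye-outlined pore, so moderate fading or uneven staining should not change it. Rhodamine also marks the cuticular ledges, which could compress the contrast if mistaken for the pore edge. Consistent focus on the inner opening limits this, and without a real light response both groups would give similar ratios.

The more serious question is whether guard cells remain responsive after only 30 seconds of fixation. If so, illuminated stomata would close in the dark room, and late images would approach the dark controls. However, 4% formaldehyde is about 1.3 M, and the peel exposes a single cell layer through its inner face. Diffusion over that distance takes roughly seconds or less. Complete cross-linking takes much longer, but arresting movement requires only disabling the signalling and transport machinery, which this concentration is likely to do. Any osmotic effect should be brief because formaldehyde permeates cells readily.

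The illuminated peels should therefore show ratios about twice those of the dark controls, both early and late in the session, with little systematic convergence. Random imaging order also allows that stability to be confirmed by plotting ratio against time since the dip.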